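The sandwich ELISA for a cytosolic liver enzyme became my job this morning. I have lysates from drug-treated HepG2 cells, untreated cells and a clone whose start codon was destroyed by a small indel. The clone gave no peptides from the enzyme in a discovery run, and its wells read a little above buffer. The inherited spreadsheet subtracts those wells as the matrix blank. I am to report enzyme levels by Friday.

Before trusting that subtraction, I need to know what those wells contain. The clone keeps nearly all of the gene, so ribosomes might start at a later in-frame ATG and make something both antibodies recognize. Out-of-frame ATGs along the way would not reassure me, and neither does a discovery run, which can miss scarce protein.

Would it matter? If the clone retains a tenth of normal, a sample truly at 20% would read about 11%. A tenth is only a rough ceiling from one other protein, so I need my own measurement.

I can check the mRNA and epitope positions now, but the answer depends on an independent gene deletion with a verified locus and no transcript. I will request one, then run replicate null, clone and wild-type lysates on one plate, at equal total protein and within the linear range. The residual fraction will be (clone − null)/(wild type − null).

For Friday, I will subtract only background from wells lacking detection antibody and label the clone's remainder as possible residual enzyme.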